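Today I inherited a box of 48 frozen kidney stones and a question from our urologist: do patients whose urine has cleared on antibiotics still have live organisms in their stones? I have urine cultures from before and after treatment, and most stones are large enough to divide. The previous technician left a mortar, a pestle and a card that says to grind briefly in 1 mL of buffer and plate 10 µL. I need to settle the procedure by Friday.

These are the very stones in which I would expect few survivors. Suppose a fragment holds 500 viable cells. If I free them all, my 10 µL should give about five colonies. If I free a tenth, I will more often than not see none, and I will tell the urologist that the stone has cleared. Release is therefore the thing to get right.

Bead beating is the better starting point. My worry would be killing cells, but one short cycle appears to gain more than it loses, for yeast as well as Gram-positive and Gram-negative bacteria. Following the card could lose me about a quarter of the positive stones.

First I will use scraps to find the shortest run that makes a slurry, starting from 15 seconds at about 8,000 rpm. Then I will weigh each fragment into a reinforced tube with metal beads and 1 mL of sterile 30% glycerol in phosphate-buffered saline, and beat it once. I will spread 10 µL on blood agar and 10 µL on MacConkey, and incubate for 48–72 hours at 37°C in 5% carbon dioxide. Colonies times 100 gives colony-forming units per mL.

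Even a lone colony gets identified. If it matches the pretreatment urine, I will be inclined to believe it. If it is an unmatched environmental species or appears in my buffer-only blanks, I will suspect contamination.

The advantage of beating is not firmly measured, so I will also grind a portion of each divisible stone, matching weights and volumes and assigning portions by coin toss. With b positives from beating alone and c from grinding alone among n stones, my gain is (b − c)/n. I will use the exact McNemar test and make sure heavier portions do not explain the disagreements.

My report must say that anaerobes and some fastidious organisms could be missed, and that nobody knows whether these sparse extra positives predict infection after surgery.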